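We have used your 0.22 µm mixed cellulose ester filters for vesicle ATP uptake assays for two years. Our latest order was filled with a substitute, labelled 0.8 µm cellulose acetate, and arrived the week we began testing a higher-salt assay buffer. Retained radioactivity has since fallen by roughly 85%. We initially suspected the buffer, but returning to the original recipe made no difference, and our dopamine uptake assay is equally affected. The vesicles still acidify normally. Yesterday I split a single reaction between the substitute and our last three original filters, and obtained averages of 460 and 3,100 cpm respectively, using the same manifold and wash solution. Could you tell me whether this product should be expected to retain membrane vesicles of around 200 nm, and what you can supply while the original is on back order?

No, a 0.8 µm cellulose acetate filter should not be expected to retain 200 nm vesicles, and we're sorry it was sent as a substitute. Its pores are about four times their diameter, and cellulose acetate binds very little protein, whereas mixed cellulose ester captures vesicles by adsorption as well as size. Your split reaction shows an 85% loss, which accounts for the whole drop.

The closest replacement is 0.22 µm mixed cellulose ester in another pack size or diameter, or in sheets you can punch, followed by 0.2 µm nitrocellulose. Either material at 0.45 µm often works, but needs checking first. Please avoid cellulose acetate, PES and hydrophilic PVDF, which are all low binding.

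Send us your order number and filter diameter so that we can confirm stock, arrange a replacement and mark your account for no substitutions. If we can't deliver promptly, another manufacturer's 0.22 µm mixed cellulose ester should serve.

Since your originals are gone, test the replacement by prewetting and stacking two filters. Counts near 3,100 cpm on top under yesterday's conditions, with only background beneath, would confirm good retention. Any ATP or dopamine experiments run on the substitute will need repeating, including the higher-salt trial, as that buffer has not yet had a fair test.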